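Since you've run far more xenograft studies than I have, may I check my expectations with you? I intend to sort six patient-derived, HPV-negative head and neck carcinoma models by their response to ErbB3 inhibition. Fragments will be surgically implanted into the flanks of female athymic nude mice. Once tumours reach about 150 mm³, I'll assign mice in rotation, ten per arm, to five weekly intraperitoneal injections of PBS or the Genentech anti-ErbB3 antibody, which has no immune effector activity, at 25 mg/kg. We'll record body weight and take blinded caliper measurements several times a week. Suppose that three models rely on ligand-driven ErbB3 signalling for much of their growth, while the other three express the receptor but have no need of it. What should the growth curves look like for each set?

With PBS as the control, I'd ask whether the antibody could slow growth by some route other than ErbB3. It can't recruit immune killing, though, and 25 mg/kg weekly is an ordinary antibody dose. General toxicity should show in body weight and affect all six models, so it's unlikely to mimic selective dependence. Your sorting should work.

In the three dependent models, expect treated curves to separate from PBS within roughly one to two weeks, then climb much more slowly or plateau, perhaps with some regression. In the other three, treated and PBS curves should rise together, overlapping within normal scatter despite the receptor being present.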